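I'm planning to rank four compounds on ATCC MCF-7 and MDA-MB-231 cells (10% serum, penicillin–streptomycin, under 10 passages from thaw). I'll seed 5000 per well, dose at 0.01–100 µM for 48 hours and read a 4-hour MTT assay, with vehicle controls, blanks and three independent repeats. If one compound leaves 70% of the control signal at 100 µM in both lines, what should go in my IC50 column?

Enter ">100 µM" for both cell lines, with a footnote that the signal was 70% of vehicle control at 100 µM after 48 hours. Give the mean and standard deviation from your three repeats.

The IC50 here is the concentration that halves the blank-corrected MTT signal, and your highest dose reduced it by only 30%. Fitting software may still return a number, but it will be either an extrapolation or the midpoint of a shallow partial response, and neither belongs in that column. You don't know whether the curve would eventually cross 50% or level off above it.

Mycoplasma can alter MTT reduction and drug sensitivity, and penicillin–streptomycin won't control it, so could it be hiding a real IC50? It would have to lift a signal below 50% up to 70% in both lines. These are low-passage ATCC stocks, nothing you describe suggests contamination, and treated and vehicle wells come from the same culture, so a general metabolic shift would largely divide out. That possibility doesn't change the entry.

Rank this compound below any that reach 50% inhibition within your range. If another also comes out at >100 µM, leave them tied on IC50 and show their percentage signals at 100 µM alongside. Don't treat the limit as a value of 100 when averaging or calculating ratios between the lines. In the text, describe the compound as weakly active under these conditions.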